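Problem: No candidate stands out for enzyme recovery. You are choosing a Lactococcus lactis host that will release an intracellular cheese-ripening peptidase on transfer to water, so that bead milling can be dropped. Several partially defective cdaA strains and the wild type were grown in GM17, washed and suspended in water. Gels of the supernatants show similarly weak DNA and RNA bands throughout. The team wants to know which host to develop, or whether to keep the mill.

Remedy: Regrow every strain, including the wild type, in glucose-yeast extract broth without NaCl before choosing. Inoculate at 1:100, harvest near OD600 0.5 and repeat the water test. GM17 growth can leave low-c-di-AMP cells fairly resistant to water, so your present gels could make you discard a useful host. Heart infusion and added salt can do the same. Reserve GM17 for stocks and starters, and salted cultures for rescue controls. The support for this is qualitative and concerns nucleic acids, so confirm peptidase release directly before retiring the mill.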